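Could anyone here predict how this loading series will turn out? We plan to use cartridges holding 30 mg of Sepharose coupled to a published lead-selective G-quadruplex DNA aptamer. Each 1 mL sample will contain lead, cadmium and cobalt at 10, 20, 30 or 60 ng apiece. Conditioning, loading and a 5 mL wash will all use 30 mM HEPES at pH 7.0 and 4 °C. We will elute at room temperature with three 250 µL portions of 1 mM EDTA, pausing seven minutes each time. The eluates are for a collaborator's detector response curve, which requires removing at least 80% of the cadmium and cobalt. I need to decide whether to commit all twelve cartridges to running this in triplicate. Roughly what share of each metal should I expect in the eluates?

My first thought is that the aptamer keeps lead while cadmium and cobalt wash away. But selective folding around lead doesn't stop the rest of the DNA from binding metals, so I need to ask what would remove them.

HEPES barely complexes these ions and supplies little salt. With a pKa near 7.8 in the cold, its anionic fraction is 1/(1 + 10^0.8), or about 0.14, giving 30 × 0.14 ≈ 4 mM counterion. With so little competition, the phosphate backbone should act as a cation exchanger, and guanines offer cadmium and cobalt additional sites.

Could limited capacity let lead crowd them out? The highest load is 60/207 + 60/112 + 60/59 ≈ 1.8 nmol of metal. I don't know your coupling density, but even 5 nmol of a 20-mer provides about 5 × 20 = 100 nmol of phosphate, so I can't count on saturation.

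Could the wash suffice? It is many bed volumes, but it uses the same weak buffer that favors binding. EDTA won't discriminate afterward, since it strongly chelates all three metals. Slow lead release worries me less, given the warming and three pauses.

I therefore expect roughly 70 to 100% of the lead and probably half or more of both cadmium and cobalt in the eluates, with little trend across loads. Those are judgments from the chemistry, and I am less sure of the percentages than of missing your removal target, which I put at about three chances in four.

I wouldn't commit all twelve yet. I would first run two at 30 ng, one as written and one with about 100 mM sodium nitrate added to the wash, measuring all three metals in the flow-through, wash and eluate. Sodium should displace loosely held ions while competing with lead less than potassium would. I expect the salted wash to be the version worth replicating.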